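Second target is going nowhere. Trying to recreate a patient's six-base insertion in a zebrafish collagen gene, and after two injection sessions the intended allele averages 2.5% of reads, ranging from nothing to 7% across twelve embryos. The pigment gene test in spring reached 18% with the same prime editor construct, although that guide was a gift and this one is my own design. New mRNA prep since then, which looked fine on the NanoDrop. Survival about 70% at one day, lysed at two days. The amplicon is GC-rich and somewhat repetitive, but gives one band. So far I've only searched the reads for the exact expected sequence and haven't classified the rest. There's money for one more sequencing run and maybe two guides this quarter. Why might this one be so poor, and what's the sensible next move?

My best bet is the new guide, since untested designs often perform poorly, with the new mRNA second. Before spending anything, classify your existing reads with CRISPResso2 and inspect the commonest alleles. Exact matching misses correct insertions with a nearby polymorphism or sequencing error, and repeats can shift the alignment, so 2.5% may be an underestimate.

If you find many indels or partial insertions, the editor is active and I'd redesign the extension, keeping the spacer. Check that it encodes a homology arm of about 13 bases beyond the insert, since even a nuclease editor tends to make fewer exact insertions without one. If nearly everything is wild type, suspect a weak guide or bad mRNA. A NanoDrop can't show integrity, so run a denaturing gel and inject this prep with the pigment guide, scoring by phenotype or Sanger. Remake the mRNA if either check fails.

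If it passes, buy two end-protected guides. Try a different spacer if cutting was poor, and otherwise vary the template length. Aim to cut close to the insertion, use a primer binding site of about 10 bases (shorter if very GC-rich), and have the edit disrupt the PAM or seed if possible. Use your last run to compare all three guides in one clutch, with the pigment control and uninjected siblings.

Meanwhile, raise some injected fish if they look healthy. Embryos reaching 7% could well give you a founder, and you only need one.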